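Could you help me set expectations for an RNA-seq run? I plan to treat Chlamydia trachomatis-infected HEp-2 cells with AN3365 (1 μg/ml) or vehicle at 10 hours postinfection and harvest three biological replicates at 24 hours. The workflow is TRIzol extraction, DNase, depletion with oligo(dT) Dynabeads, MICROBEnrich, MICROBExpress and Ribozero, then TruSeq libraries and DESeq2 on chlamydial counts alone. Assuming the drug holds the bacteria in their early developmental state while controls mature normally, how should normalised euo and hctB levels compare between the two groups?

Expect normalised euo to be higher, and hctB much lower, in the AN3365 group than in the vehicle group.

Euo is an early gene encoding a repressor of late transcription, and its share of the chlamydial transcriptome falls as development proceeds. The hctB gene encodes a histone-like protein that helps compact the chromosome as elementary bodies form. By 24 hours, your controls should have begun that conversion and switched hctB on strongly, whereas bacteria held near their 10-hour state should still express euo and make very little hctB.

With that many depletion steps, some bacterial transcripts will probably be recovered better than others. However, you are comparing each gene with itself across identically processed samples, so losing half of the hctB message in both groups would leave its fold change intact. To overturn this pattern, losses would have to be both gene-specific and many-fold different between treatments, and nothing in the workflow suggests that.

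The treated cultures will contain fewer bacteria and will probably yield fewer chlamydial reads. Running DESeq2 on chlamydial counts alone adjusts for that depth difference, so the results describe expression relative to the rest of the bacterial transcriptome. With the contrast set as treated over vehicle, you should see a positive log2 fold change for euo and a strongly negative one for hctB.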